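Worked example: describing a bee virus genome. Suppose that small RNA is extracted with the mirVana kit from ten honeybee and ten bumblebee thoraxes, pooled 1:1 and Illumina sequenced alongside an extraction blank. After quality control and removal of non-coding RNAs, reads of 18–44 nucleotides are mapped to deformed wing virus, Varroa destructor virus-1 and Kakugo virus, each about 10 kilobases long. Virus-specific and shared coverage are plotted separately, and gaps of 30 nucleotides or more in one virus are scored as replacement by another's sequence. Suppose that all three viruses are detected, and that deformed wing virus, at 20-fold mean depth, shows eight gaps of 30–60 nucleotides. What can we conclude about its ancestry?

Your scoring rule assumes that a stretch without reads is missing from the virus, so consider how often an intact genome would show one. Twentyfold depth over 10 kilobases is roughly 9,000 reads of 22 nucleotides. If those fell evenly, a 30-nucleotide gap would essentially never occur. But viral small RNAs come from uneven Dicer processing, survive unequally and ligate to adaptors with strong sequence preferences. Local depth commonly varies by orders of magnitude, with hotspots supplying much of the mean. Your gaps total only 240–480 nucleotides, about 2–5% of the genome, and each is just one to three reads long. Ordinary cold spots could readily account for all eight.

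Mapping can create gaps too. Deformed wing virus and Kakugo virus are roughly 97% identical, so many short stretches have no virus-specific reads simply because nothing distinguishes the references. Your shared coverage plot will expose those. Conversely, a few clustered differences between your strain and its reference can prevent reads from mapping at all.

Even good coverage of another virus across a gap would not demonstrate replacement. All three were detected in a pool of twenty bees from two hosts, so those reads could come from a separate genome, and short reads provide almost no linkage. These viruses do recombine, but the exchanged segments typically span hundreds or thousands of nucleotides. Eight tiny replacements would need sixteen closely paired crossovers, which is much less plausible than patchy sampling.

You can conclude that deformed wing virus-like sequence is present, but the gaps neither establish nor exclude recombinant ancestry. Report them as uncovered regions, most likely due to low, uneven coverage. To test ancestry, amplify across them from long RNA, preferably from individual bees, and sequence the products. I expect continuous deformed wing virus sequence. A recombinant would show a reproducible switch in diagnostic variants along single molecules.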